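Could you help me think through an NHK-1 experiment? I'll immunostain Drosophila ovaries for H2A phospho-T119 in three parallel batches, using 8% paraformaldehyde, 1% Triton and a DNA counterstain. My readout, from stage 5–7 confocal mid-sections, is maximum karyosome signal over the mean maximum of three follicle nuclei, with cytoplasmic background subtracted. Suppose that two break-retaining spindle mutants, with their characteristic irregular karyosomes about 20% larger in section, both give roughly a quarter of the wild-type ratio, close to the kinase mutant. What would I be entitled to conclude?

Let's start with what a peak-intensity measurement assumes. It works best when we compare chromatin of similar compactness, and our mutant karyosomes are misshapen, so the same amount of phosphorylated histone could look dimmer by being spread out. With 20% more area, we would expect about 83% of the wild-type signal. If the expansion also occurs in depth, volume rises by roughly 30% and we get about 76%. To reach 25%, we would need a fourfold dilution, even in the brightest patch. That is far beyond the change described, and we can check local compaction with the DNA counterstain. Looser chromatin should, if anything, admit antibody more easily.

We also assume that follicle nuclei provide a steady reference. They switch from mitosis to endocycles around these stages, so we should match stages and avoid mitotic nuclei. But the denominator would have to rise fourfold in both mutants across parallel batches, which is implausible for defects in meiotic break repair. Raw follicle intensities will show this directly.

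We can therefore conclude that H2A T119 phosphorylation on oocyte chromatin is strongly reduced in both mutants, approaching the kinase-mutant level. This supports the idea that persistent breaks suppress NHK-1 activity there. The stain alone does not distinguish kinase inhibition from lost access to chromatin or increased dephosphorylation, nor show that losing this mark deforms the karyosome. To establish that the meiotic checkpoint is responsible, we would next remove mnk/Chk2 in the spindle mutants and look for restored signal.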